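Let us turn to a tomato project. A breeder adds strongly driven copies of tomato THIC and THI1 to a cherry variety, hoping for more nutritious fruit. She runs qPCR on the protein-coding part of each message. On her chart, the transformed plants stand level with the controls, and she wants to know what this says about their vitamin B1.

It leaves the vitamin content open. Each bar combines two sources of RNA, and one may shrink as the other grows. In Arabidopsis seedlings with both transgenes, free thiamin can rise beyond tenfold behind equally flat bars. The plant seems to dial down its own copies, including THI1, which has no riboswitch.

Whether tomato fruit does this needs checking. She should keep the plants, target sequences found only in the transgene messages, verify that controls are blank, and measure thiamin and each of its two phosphate forms in fruit by LC–MS/MS.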